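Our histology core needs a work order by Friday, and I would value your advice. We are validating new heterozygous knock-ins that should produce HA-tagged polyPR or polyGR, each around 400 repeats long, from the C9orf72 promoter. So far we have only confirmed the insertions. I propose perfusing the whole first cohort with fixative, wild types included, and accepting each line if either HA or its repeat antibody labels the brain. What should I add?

Save unfixed tissue from every genotype, and change your acceptance rule. It could reject a working polyPR line. At this length and expression level, polyPR may stain with neither antibody, however good polyGR looks. Allowing either stain offers little protection, because too little accessible epitope defeats both.

Base acceptance on two measurements. Quantify the transcript by RT-qPCR, pairing an upstream exon-junction primer with a tag primer. Normalize to a housekeeping gene and one knock-in line to obtain 2^(−ΔΔCt).

Then demonstrate protein in denatured extract. Homogenize the unfixed brain in RIPA supplemented with 2% SDS, sonicate, and take the supernatant from a 20-minute, 13,000g spin at room temperature. Accept a line when a sensitive sandwich immunoassay for its repeat reads clearly above both wild type and the other line. If it does not, investigate sensitivity and repeat integrity.

Order only a small pilot of both stains from the core, with positive controls. Experience with these models is limited, so yours deserve a look. Should validated polyPR mice remain blank, keep studying them and record localization as undetermined.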